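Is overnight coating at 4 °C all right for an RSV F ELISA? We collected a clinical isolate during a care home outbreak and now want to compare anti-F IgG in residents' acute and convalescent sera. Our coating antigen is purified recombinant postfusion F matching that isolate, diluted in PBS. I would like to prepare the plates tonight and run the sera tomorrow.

Yes, coat overnight at 4 °C as usual. Refrigeration is a concern when unfixed virions from an RSV clinical isolate must keep their prefusion F or infectivity, and those are better coated briefly at 20 °C unless known to tolerate cold. Your antigen is a purified protein already in the very stable postfusion form, so it has neither property to lose. Seal the plates and refrigerate them tonight, then wash and block tomorrow. Run each resident's paired sera on the same plate with your normal blanks and reference serum.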